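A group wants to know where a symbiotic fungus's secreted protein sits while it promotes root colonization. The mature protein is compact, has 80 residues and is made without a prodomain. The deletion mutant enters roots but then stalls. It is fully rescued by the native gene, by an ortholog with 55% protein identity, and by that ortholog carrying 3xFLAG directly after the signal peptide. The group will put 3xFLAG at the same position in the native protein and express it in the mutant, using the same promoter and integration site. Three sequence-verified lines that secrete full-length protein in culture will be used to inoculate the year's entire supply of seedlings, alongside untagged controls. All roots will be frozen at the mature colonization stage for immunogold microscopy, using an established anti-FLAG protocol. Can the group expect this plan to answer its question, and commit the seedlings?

Because the host strain is the deletion mutant, the tagged protein has two jobs. It must be detectable, and it must work well enough to carry the fungus to the stage being harvested. The shared promoter and integration site make expression a small worry, and secretion of full-length protein argues against gross failure of export or stability. An established protocol with untagged controls should deal with background labelling.

What shows that this protein works with its tag? The native protein rescues untagged, and the ortholog rescues with or without one, but the tagged native protein has never been tested in a root. The ortholog makes me hopeful, yet 55% identity means that about 36 of 80 residues differ. The tag adds some 22 highly charged residues, more than a quarter of the protein's length, and with no prodomain to be removed, it stays on the mature amino terminus. One protein could have a free, tolerant end while the other packs that end against its core or near a binding surface. Secretion in culture cannot distinguish these cases, since an inactive protein can be exported perfectly well. Three verified lines do not help either, because all make the same molecule.

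If the tag does inactivate it, all three lines will enter roots and stall, while controls carrying the untagged gene colonize normally. The frozen experimental roots will then contain no mature colonization structures. Any gold particles would mark an inactive protein around arrested hyphae, which would not tell the group where it sits while promoting colonization, and there would be no seedlings left for another attempt that year.

I think rescue is more likely than not, but that is too little assurance when one small inoculation could settle it. I would hold back the main supply and test the three lines on a few seedlings, beside the deletion mutant and the untagged native complement. I would commit the rest only once the tagged lines reach mature colonization as well as that complement does.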